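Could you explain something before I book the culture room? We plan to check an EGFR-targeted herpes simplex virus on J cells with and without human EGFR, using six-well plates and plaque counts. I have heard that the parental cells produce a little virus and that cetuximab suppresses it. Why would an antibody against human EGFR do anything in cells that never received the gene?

J cells come from hamster kidney, so lacking human EGFR does not mean lacking EGFR altogether. The virus probably enters through the hamster version, with cetuximab obstructing that route. Consistent with this, an antibody against human EGFR stains parental J cells. The effect itself is clear: expect parental yields around 1% of the engineered line's, falling to background with cetuximab. Comparing untreated lines would never reveal that this residual is blockable.

Divide each line into untreated, cetuximab and isotype wells. Use either antibody at 83 µg/mL for 1 hour beforehand, throughout the 1.5-hour virus exposure, and for 24 hours afterward. Stain spare parental cells for the receptor.

The engineered wells tell you whether the blocker is working. In the parental wells, suppression by cetuximab alone shows a specific endogenous target, whereas suppression by both antibodies suggests a nonspecific antibody effect. Naming that target with certainty takes a knockdown or knockout. For your present purpose, report a cetuximab-only drop as specific entry, probably through hamster EGFR.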